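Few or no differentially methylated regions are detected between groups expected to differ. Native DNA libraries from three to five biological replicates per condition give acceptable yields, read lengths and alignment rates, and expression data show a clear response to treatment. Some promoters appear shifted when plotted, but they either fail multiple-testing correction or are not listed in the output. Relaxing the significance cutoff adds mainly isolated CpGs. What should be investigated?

The likeliest problem is low power from testing CpGs individually, compounded by coverage filtering. Modest shifts rarely survive correction across millions of sites, and unlisted promoters may never have been tested.

Trace a few shifted promoters through the pipeline. If their CpGs vanish before testing, check valid calls per sample, since requiring ten in every replicate can remove much of the genome. Combine strands, lower the minimum to about five and allow a missing replicate. With nanopore data, low-confidence calls can concentrate at particular island CpGs, removing them despite good depth. Count sites with enough total calls but too few passing calls, separately for CpG-rich promoters. If many are lost, try a looser confidence threshold, accepting noisier calls, or another caller. If the sites survive but form no region, review the minimum CpG count, length and gap settings.

Where shifts are consistent but nonsignificant, use a regional method that models biological variation, such as dmrseq or DSS with smoothing. Alternatively, test predefined promoters and enhancers, keeping replicates separate. Hold the FDR at 5%, and avoid choosing regions from the methylation plots.

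If replicates disagree, inspect a PCA for swaps, batches or differing cell composition, and include batch or pairing in the design. Check the BAM headers too, and basecall again if modification models differ. In tissue rich in 5hmC, analyse it separately from 5mC, because opposing changes can cancel.

Should regional tests remain empty while imprinted regions and unmethylated islands look right, the result may be real, as expression often changes without methylation changing. Report effect sizes with confidence intervals, and test the best candidates by targeted sequencing in fresh replicates.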